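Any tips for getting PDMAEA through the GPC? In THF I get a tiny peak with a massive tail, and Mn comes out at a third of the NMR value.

Add triethylamine to the THF. A small, tailing peak with low Mn is typical of the amine groups sticking to the column, so some polymer elutes late and some never comes off. I'd work through it in this order:

1. Use 2% triethylamine by volume, going up to 5% if it still tails. It needs to be in the eluent as well as the sample. Equilibrate for several hours or overnight, then recalibrate. Ask first if the instrument is shared, as amine lingers and earlier injections may bleed off.

2. Make sure you have the free base. The hydrochloride barely dissolves in THF, so it can end up on your filter. Free-base it quickly with cold carbonate, extract into dichloromethane, dry and evaporate.

3. Dissolve at 2 to 3 mg/mL in eluent, pass through 0.2 µm PTFE and run it that day, typically at 1 mL/min and 30 to 40 °C. Avoid methanol and wet solvents, which cause transesterification and hydrolysis. Even a few acid groups worsen sticking and solubility, so check an old sample by NMR for free dimethylaminoethanol.

4. If THF still fails, try DMF or DMAc with about 0.1% LiBr at 50 °C against PMMA standards. Go straight there if someone already has that system running.

5. For salts or quaternised polymer, use aqueous GPC on a column designed for polycations, with something like 0.3 M acetic acid and 0.1 to 0.2 M salt.

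To check the fix, inject at 1 and 3 mg/mL. The peak should be reasonably symmetrical, stay in the same place and scale in area. If it shifts or grows over repeat injections, you still have adsorption.

Even a good trace may not match NMR. Polystyrene calibration gives only an apparent Mn, and end-group NMR reads high if chains have lost their end groups. If you need an absolute value, use light scattering with a measured dn/dc.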